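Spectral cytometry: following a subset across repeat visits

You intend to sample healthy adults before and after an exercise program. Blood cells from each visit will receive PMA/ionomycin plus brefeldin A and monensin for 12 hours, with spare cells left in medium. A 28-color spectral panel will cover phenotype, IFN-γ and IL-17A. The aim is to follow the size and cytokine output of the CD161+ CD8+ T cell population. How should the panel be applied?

A quick reading from the surface cocktail would risk understating this population and assigning some of its cytokine output to CD161-negative cells. Twelve hours of this treatment reduces the proportion of CD8+ T cells with detectable surface CD161. Better unmixing cannot correct that.

Moving the antibody to the intracellular cocktail is worth testing. It yields extra positives in fresh cells from people with treated HIV, on very limited evidence, and whether it does so in healthy adults is unknown.

**Test before the first visit.** The essential comparison is between stimulated and resting cells stained identically.

1. From a single donor, prepare stimulated tubes A and B and unstimulated tubes C and D.
2. Stain all four for viability and surface CD3 and CD8. Give A and C anti-CD161, clone DX12, now.
3. Use a Foxp3/transcription factor buffer set to fix and permeabilize, and follow with Fc block.
4. Give B and D their DX12, and add cytokine antibodies throughout. Thirty minutes in the dark at 4°C is enough for the cytokines. Keep IL-17A in the panel, as CD161 is a poor proxy for it.
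5. Acquire after two washes in permeabilization buffer.
6. Place gates using fluorescence-minus-one tubes. Separately inspect cells that normally lack CD161, because those tubes cannot reveal nonspecific antibody binding.
7. Using CD161+ percentages among live CD8+ T cells, calculate C minus A and D minus B.

**Choose the order.** Neither stain proves which producers were positive before culture. That requires sorting on CD161 first. For routine tracking, leave CD161 in the surface cocktail if A matches C. If A is lower, but B recovers signal and D minus B is the smaller gap with clean negatives, stain after permeabilization at every visit and label the result combined surface and intracellular CD161. If the negative population shifts upward or the gap fails to shrink, quantify CD161 before stimulation at every visit.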